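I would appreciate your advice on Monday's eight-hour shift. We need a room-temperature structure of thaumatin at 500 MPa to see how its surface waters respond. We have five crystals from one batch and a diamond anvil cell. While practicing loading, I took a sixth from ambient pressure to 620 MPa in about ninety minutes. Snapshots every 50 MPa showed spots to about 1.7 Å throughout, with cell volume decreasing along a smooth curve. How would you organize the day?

Compress steadily and collect on the same shift. Some crystals lose diffraction on crossing a conformational transition, apparently because their molecules do not switch together, and those may need a night well below the transition before going higher. Your practice crystal passed 500 MPa with its resolution intact and no break in its volume curve, so you have no reason to add that wait.

1. Stabilize the crystals in the medium you used for practice. Keeping its composition unchanged lets you rely on that run as your guide.
2. Record an ambient dataset in this medium. The medium can affect both loops and bound waters, and you want the comparison to isolate pressure.
3. Load a fresh crystal with your pressure marker, and take a snapshot to confirm its quality and starting cell.
4. Raise the pressure at the pace you used before, which should bring you to 500 MPa in roughly an hour and a quarter. Take a few brief exposures to confirm that the volume follows your curve, saving most of the dose for the dataset.
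5. At the target, repeat the pressure and cell measurements until successive readings agree. This keeps gasket relaxation from changing the conditions during collection.
6. Collect the data and read the pressure again afterwards. Process the images immediately, because the restricted opening of the anvil cell may leave the data incomplete.
7. If coverage is poor or radiation damage appears, repeat with another crystal in a different orientation. Merge the datasets only if their pressures and cell dimensions agree.
8. Refine the ambient and compressed structures to the same resolution, using the same criteria for placing waters. Otherwise, a difference in data quality could look like a change in hydration.

Keep the last few hours free for extra orientations, since good completeness will make the water maps easier to trust.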